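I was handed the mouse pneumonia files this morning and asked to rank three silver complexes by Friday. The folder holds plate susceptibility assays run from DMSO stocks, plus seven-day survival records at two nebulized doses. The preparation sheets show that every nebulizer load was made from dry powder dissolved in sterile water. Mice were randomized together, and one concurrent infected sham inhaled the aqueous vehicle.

My first question is whether a single sham supports this ranking. I would hesitate if soluble compounds had been nebulized in DMSO to match an insoluble neighbor. That solvent may cut away high-dose protection, and subtracting a sham would not repair the comparison. I would then want water arms, a sham for each vehicle and bridging arms.

Here, though, the DMSO stocks went only into the plates. The aerosols were made from powder and water, so no mouse inhaled any DMSO. There is one aqueous vehicle and it already has its sham. The ordinary analysis is the right one, and I have no reason to request more animals.

I will check the endpoint times and censoring, then draw Kaplan–Meier curves. For each arm, I will calculate day-seven survival minus sham survival, with a confidence interval. Then I will compare the complexes at matching doses and fit a survival model with compound and dose. Friday's report will rank all three together and say where the estimates are too imprecise to separate them.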